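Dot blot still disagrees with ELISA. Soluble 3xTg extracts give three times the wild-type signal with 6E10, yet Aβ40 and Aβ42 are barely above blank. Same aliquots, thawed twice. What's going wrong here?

Most likely both assays are right. 6E10 recognizes human APP and sAPPα as well as Aβ, and a dot blot adds them all together. Soluble 3xTg extracts contain plenty of human sAPPα, so they can easily give three times the wild-type signal with very little Aβ, especially in young mice.

The quickest check is a 6E10 Western of both genotypes. A dominant transgenic band near 100 kDa with little at 4 kDa supports that explanation. Include a secondary-only control for mouse IgG.

If you expect substantial Aβ at this age, check the ELISA too:

- The extract may be too dilute or interfering. Spike in a midrange standard and test serial dilutions. Recovery of roughly 80 to 120% is reassuring. Dilute further if recovery is poor, or use a more sensitive human Aβ assay if it's good.

- Aggregates may be hiding epitopes. Treat an aliquot with 5 M guanidine, then dilute to the kit's tolerance, matching the standards. A rise suggests masked Aβ, though the dilution costs sensitivity.

- Aβ may have been lost during handling. Two thaws are unlikely to explain everything, but use single-use aliquots in low-binding tubes.

A guanidine extract of the pellet, ideally from an old 3xTg mouse, makes a useful positive control. If that and the spike read properly, trust the ELISA and stop using the 6E10 dot blot to quantify Aβ.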